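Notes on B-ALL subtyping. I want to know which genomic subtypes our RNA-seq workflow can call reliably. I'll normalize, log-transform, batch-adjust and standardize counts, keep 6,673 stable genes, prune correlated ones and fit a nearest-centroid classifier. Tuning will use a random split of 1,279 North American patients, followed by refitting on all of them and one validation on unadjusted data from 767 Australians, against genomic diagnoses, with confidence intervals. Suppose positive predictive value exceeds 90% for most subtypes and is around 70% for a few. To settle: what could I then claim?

I could claim that this workflow makes reliable positive calls for most B-ALL subtypes in an independent cohort, with more than nine in ten of those calls matching the genomic diagnosis. For the few near 70%, roughly three calls in ten are wrong, so those are provisional and need genomic confirmation.

The validation supports this because all tuning happens in the North American patients and the Australian set is used once. Those 767 patients come from another population and their data are not batch-adjusted, which makes this a realistic test of how the workflow handles new samples.

Could the subtype results be peculiar to nearest-centroid classification? Another algorithm might do better on subtypes that are heterogeneous or lie close to a neighbour. That would matter if I were claiming that expression data cannot distinguish them. My question is what our workflow can call, and the classifier is part of that workflow, so its strengths and weaknesses are exactly what I am measuring. Nor can the choice of algorithm manufacture 90% agreement with genomic diagnoses in unseen patients unless the expression data carry the information. No comparison of algorithms is needed for this claim.

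I will report each subtype's positive predictive value with its confidence interval and number of calls, since 9 correct out of 10 is much less precise than 90 out of 100. Sensitivity goes alongside it to show how many true cases are missed, and the confusion matrix will show where wrong calls land. The predictive values apply to cohorts with a similar subtype mix.

The write-up will list the subtypes above 90% as reliably called by this workflow on external validation, and name the others as requiring confirmation.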